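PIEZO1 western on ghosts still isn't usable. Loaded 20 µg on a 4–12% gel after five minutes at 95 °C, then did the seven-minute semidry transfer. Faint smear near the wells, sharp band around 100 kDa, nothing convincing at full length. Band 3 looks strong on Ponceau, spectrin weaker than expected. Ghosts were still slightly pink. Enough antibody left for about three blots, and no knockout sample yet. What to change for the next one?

My best bet is that boiling aggregated PIEZO1 and the short transfer left much of the rest in the gel. I'd change these together:

1. Skip the boil. Use a fresh aliquot in sample buffer with 50 mM DTT for 20 to 30 minutes at room temperature.
2. Transfer wet, overnight at 30 V and 4 °C, onto 0.45 µm PVDF with 10% methanol and 0.02% SDS. Weak spectrin suggests poor transfer near PIEZO1's size, about 290 kDa. Use a 3 to 8% Tris-acetate gel if available.
3. Limit proteolysis, which could explain both weak spectrin and the 100 kDa band. If remaking ghosts, remove leukocytes and work cold with protease inhibitors. Slight pinkness is fine.

Before spending antibody, run boiled and unboiled lanes and Coomassie stain gel halves with and without transfer. Spectrin left behind means poor transfer, while weak spectrin beforehand points to the preparation. Probe once it looks strong on Ponceau, loading 30 to 40 µg because PIEZO1 is scarce, and save the diluted primary for reuse.

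Include PIEZO1-transfected or HUVEC lysate as a positive control, and treat the 100 kDa band as unassigned until you have a knockout or knockdown. If only the control works, consider targeted mass spectrometry. If it also fails, change antibody.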